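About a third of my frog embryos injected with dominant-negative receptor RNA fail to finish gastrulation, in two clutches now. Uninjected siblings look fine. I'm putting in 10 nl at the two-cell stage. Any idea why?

My first suspect is too much RNA or volume, though uninjected siblings can't separate that from a real receptor effect.

1. The injection may be too heavy. Ten nl per blastomere is near the upper end for X. laevis and far too much for tropicalis. Recalibrate the drop, use 4 to 5 nl (1 to 2 for tropicalis), and try full, half and quarter RNA doses.
2. The receptor may be doing its job. Blocking FGF or Nodal/activin signaling disrupts gastrulation, and these receptors can also hit related pathways. Use less, or target your tissue at the 8 to 16 cell stage with a tracer. If yours is a truncated type II BMP receptor, it can block Nodal/activin too. That may not hold in every setting, so check phospho-Smad1/5/8 and phospho-Smad2 for a dose, if any, that lowers only the first.
3. The RNA may be dirty. If cells die even at low doses, check it on a gel and repurify it.

Next clutch, run the dose series beside water and an equal mass of GFP RNA, with both controls at your current volume. Failure with water implicates volume or needle damage, failure with GFP but not water implicates RNA load, and failure only with the receptor points to that construct or prep. Inject in 3 to 4% Ficoll, then move to 0.1x MMR before gastrulation, since staying in high salt causes exogastrulation.

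Look at stage 11, too. Loose white cells suggest toxicity, while healthy cells with a gap in brachyury staining suggest blocked mesoderm formation.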